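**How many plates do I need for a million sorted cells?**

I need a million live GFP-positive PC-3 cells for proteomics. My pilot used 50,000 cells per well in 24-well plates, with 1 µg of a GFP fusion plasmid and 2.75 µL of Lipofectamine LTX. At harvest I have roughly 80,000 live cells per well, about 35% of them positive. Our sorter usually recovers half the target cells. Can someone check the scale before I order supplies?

**Best answer:** Rerun the pilot with much less plasmid before you scale anything. Set up three wells each at 1, 0.5, 0.25, 0.1 and 0.05 µg. Give all of them the full 2.75 µL of LTX, however odd the ratio looks, and do not make up the missing mass with empty vector.

PC-3 is good at taking in DNA but mounts an interferon response to it, which probably holds expression down. Around 0.1 µg, you might get over one and a half times your present positive fraction. Empty vector could undo that because it is foreign DNA too. The gain is not established across constructs, hence the new pilot.

At 24 and 48 hours, record live count, positive fraction and brightness. Take the lowest dose at which live count × positive fraction plateaus, provided the cells are bright enough to gate. Then calculate:

Wells = cells needed ÷ (live cells per well × positive fraction × sort recovery).

Your current figures give 72 wells, or three plates with no margin. Ordering on that basis would commit you to a dose that probably wastes both cells and plasmid.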